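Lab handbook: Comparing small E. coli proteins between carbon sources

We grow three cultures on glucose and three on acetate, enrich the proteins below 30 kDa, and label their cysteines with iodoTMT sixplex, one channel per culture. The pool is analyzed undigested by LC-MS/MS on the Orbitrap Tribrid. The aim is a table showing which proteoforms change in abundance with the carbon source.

A quick run with stepped HCD at 30/40/50% can give accurate ratios yet leave roughly three quarters of cysteine-containing identifications without all six reporters.

1. Identify each precursor with CID at 25% normalized energy, because gentle fragmentation preserves sequence information.
2. Add a separate 80% HCD scan, because intact proteins need much more energy to release reporters.
3. Accept about 30% fewer identifications, since the number quantified roughly doubles.
4. Expect complete reporters for only about 60% of cysteine-containing identifications. Count this share in a pilot, because the estimate rests on one instrument.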